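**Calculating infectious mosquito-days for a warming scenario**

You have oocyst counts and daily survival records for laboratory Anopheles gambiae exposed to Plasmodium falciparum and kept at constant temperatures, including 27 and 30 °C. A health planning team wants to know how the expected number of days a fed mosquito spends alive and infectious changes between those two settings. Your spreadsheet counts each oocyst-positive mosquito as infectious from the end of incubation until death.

Add a term for the probability that an established infection ever reaches the glands. This conversion is close to one at moderate temperatures but plunges above 28 °C, to around one-seventh at 30 °C. Omitting it inflates the hotter total about sevenfold and can make warming appear to favour the parasite when it does the opposite.

1. Calculate oocyst prevalence, O, at each temperature.

2. Obtain conversion, C, for each. Ideally, dissect glands from 10–60 mosquitoes daily until prevalence flattens. Otherwise, borrow a value for the same temperature and species pairing. Multiplying by C does not count early heat losses twice, because it applies only to mosquitoes that already have oocysts.

3. Model the infectious share of survivors as p(t) = O × C × F(t). The timing term is F(t) = [1 − (k/(k + μG(t)))^k] / [1 − (k/(k + μ))^k]. Here μ and k are the mean and dispersion parameters of the zero-truncated negative binomial oocyst loads, and G is the cumulative gamma distribution of development times.

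4. Fit midgut and gland data together at each temperature, treating gland positives as binomial with probability p(t). Without gland data, you must borrow the timing as well.

5. Confirm that fitted C is near the gland plateau divided by O. A low curve that is still rising signals delay, while one that stays flat signals failed infections.

6. Multiply p(t) by the probability of surviving to day t, and sum over days. Carry the uncertainty in every term into the ratio of the two totals.

The 30 °C conversion value has little replication behind it, so test a range of values and verify it by dissection if possible. Remeasure it for wild populations or fluctuating temperatures. Tell the planners that these totals describe days with sporozoites present and do not give transmission per bite.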